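An edit to a protein can take away more than its designer intended, because the same stretch may serve several activities.

Influenza polymerase offers an example. One mutation that prevents it binding RNA caps also makes it travel faster in the nucleus, apparently showing that caps restrain it. But the mutation loosens its attachment to a host enzyme too, which is probably partly responsible.

Plant pathologists meet a similar difficulty when removing a fungal protein's secretion signal. Too long a cut can silence the plant's immune response, possibly by destabilising the protein or removing something recognised. In both fields, comparing several different edits with the intact protein can expose the mistake.

**Exercise**

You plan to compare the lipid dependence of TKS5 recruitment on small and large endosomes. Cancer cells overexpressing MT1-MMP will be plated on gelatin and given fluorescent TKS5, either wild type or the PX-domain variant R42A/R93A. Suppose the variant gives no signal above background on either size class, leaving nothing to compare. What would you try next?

**Solution**

The design trusts a variant to be selective without verifying it. When a second activity disappears, the combined damage gets attributed to the first. Lipids here correspond to RNA caps, and MT1-MMP to the host enzyme. The variant loses both interactions, so every endosome appears wholly lipid-dependent and any real difference is hidden.

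Unlike the fungal protein, this one needs individual substitutions instead of shorter cuts. R42A removes detectable lipid binding, retains MT1-MMP association and only slightly lowers recruitment. R93A retains most lipid binding but removes association and recruitment. Verify both with lipid strips and co-immunoprecipitation. Then compare R42A with wild type in each size class, keeping TKS5 and MT1-MMP expression steady.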